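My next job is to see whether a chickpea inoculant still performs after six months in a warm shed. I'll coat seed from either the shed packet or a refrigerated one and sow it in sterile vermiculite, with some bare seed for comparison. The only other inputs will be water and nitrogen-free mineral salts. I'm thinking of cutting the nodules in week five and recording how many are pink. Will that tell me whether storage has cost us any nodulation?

A rushed tally of every bump would lump immature and ageing nodules in with the healthy ones, and might hide a difference between packets. Opening them is worth the time.

Could the pink itself fool me? It can when chickpea is watered with the cytokinin benzylaminopurine. That treatment raises pseudonodules with no infection, and going by appearance, their middles turn pink as they get older. With that in the watering can, I'd want treated, uninoculated plants and stained sections before believing any count.

But my inputs are inoculant, water and salts. No cytokinin is being applied, so these are ordinary inoculated plants, and their colour is a sound working guide. Sectioning would add labour to solve a problem I don't have.

I'll randomise the pots, avoid splashing between them and harvest everything on one day with the labels hidden. The bare-seed plants will show whether stray rhizobia are getting in. Then I'll cut, count pink nodules per plant and judge the shed packet on that comparison.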